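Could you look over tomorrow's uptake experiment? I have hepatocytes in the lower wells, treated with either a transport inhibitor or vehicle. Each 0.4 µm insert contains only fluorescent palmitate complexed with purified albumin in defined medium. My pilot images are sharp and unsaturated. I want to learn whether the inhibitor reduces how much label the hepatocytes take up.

Run it as designed. Inserts can hide transfer when donor cells release lipid in large vesicles or droplets, which is why donor experiments also need unfiltered conditioned medium. Your only source is an albumin complex, which is far smaller than the pores, so there is no large carrier to miss.

Keep probe concentration, albumin concentration, incubation time, and imaging settings equal between groups. Subtract the background from probe-free wells, confirm internalization with confocal stacks, and compare inhibitor with vehicle across independent preparations.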